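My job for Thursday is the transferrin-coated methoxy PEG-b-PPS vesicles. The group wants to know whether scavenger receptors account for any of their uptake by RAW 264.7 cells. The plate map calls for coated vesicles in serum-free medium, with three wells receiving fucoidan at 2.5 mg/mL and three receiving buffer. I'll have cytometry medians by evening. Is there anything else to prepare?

I need uncoated vesicles too, with buffer and with the same fucoidan dose. In these cells without serum, that dose increases bare polymersome uptake, and nobody knows why. I therefore can't treat it as a pure blocker. If my bare wells go up while the transferrin wells go down, that supports a coating-dependent, fucoidan-sensitive route. If the bare wells go up and the transferrin wells stay level or climb, scavenger receptors remain possible. I'm adding six bare wells to the map and reading those first.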